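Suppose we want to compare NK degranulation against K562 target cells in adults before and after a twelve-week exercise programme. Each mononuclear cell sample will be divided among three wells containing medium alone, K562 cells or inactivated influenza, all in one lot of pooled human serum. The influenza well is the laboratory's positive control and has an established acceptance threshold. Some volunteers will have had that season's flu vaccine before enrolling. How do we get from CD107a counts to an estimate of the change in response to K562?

Most people would subtract the medium well from the K562 well and compare visits, using the influenza well to pass or fail each sample. Following the counts from their source shows that this is right.

1. In each well, the cytometer records N live NK cells, of which n are CD107a-positive. The percentage responding is p = 100 × n/N.
2. Some cells stain without a stimulus. Call this background b. The medium well estimates it, so p(medium) = b.
3. Target cells add a response k above that background, so p(K562) = b + k. It follows that k = p(K562) − p(medium).
4. The same reasoning gives the control response, c = p(influenza) − p(medium). A sample is accepted when c reaches the laboratory's threshold.
5. For each volunteer with two accepted samples, the change is d = k(after) − k(before).
6. For m volunteers, the estimate is the mean of d. Its standard error is s/√m, where s is the standard deviation of the differences. The 95% confidence interval is the mean plus or minus t times that error, using the t value for m − 1 degrees of freedom.

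Influenza wells can mislead when the quantity of interest is c after vaccination minus c before it. In a fixed pool of adult serum, influenza induces CD107a even before vaccination, and vaccination increases it only slightly. A small difference would therefore be poor evidence that the vaccine had done nothing.

In our derivation, however, c appears only at step 4. Its job is to show that the cells can degranulate and that the stain works, and no vaccine effect is inferred from it. A stimulus that works in both vaccinated and unvaccinated adults suits that job well.

Keep the three wells as designed, apply the usual threshold, and report the mean change in background-subtracted K562 response with its interval.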